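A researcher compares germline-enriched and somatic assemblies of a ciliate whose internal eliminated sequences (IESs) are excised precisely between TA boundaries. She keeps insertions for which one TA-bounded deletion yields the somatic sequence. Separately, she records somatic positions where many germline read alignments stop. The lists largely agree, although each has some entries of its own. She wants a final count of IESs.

Question 1. Why might real IESs appear only on the read list?

Answer. Reads stop aligning at a junction however many elements lie there. However, two IESs with a tiny retained spacer appear in the assembly alignment as one insertion. Deleting it between the outer TAs also removes the spacer and one retained TA, so her filter generally rejects it.

Question 2. What should she do before counting?

Answer. She should try two deletions at every rejected insertion and read-only site, reassembling where needed. She finds two neighbouring somatic TAs, even one base apart, and locates them with the same spacer inside the germline segment. She counts two IESs when both parts are TA-bounded, neither is shorter than her smallest confident IES, and removing both recreates the somatic sequence exactly.

Question 3. How far can she trust a split?

Answer. The procedure's error rate is unknown, and AT-rich DNA readily produces chance matches. She should require reads covering the spacer and outer junctions, flag competing splits, and sequence amplicons from a sample of sites using independently prepared DNA.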